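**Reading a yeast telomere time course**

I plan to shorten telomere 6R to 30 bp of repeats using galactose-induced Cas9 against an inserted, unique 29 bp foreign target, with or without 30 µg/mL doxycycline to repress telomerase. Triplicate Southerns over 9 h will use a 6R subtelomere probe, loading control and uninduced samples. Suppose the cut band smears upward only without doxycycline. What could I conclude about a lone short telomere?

The upward smear suggests that telomerase extends the shortened telomere, adding different amounts in different cells. Recombination could also lengthen such a short end, and resection could alter its mobility. However, either should also occur with doxycycline, where you see no upward smear. Leftover uncut telomeres would run at the position seen in uninduced samples, and would not spread upward from the cut band.

The telomerase reading therefore holds. A single end with only 30 bp of repeats can be recognised and elongated within 9 h while the other telomeres are of roughly normal length, and that elongation depends on telomerase.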